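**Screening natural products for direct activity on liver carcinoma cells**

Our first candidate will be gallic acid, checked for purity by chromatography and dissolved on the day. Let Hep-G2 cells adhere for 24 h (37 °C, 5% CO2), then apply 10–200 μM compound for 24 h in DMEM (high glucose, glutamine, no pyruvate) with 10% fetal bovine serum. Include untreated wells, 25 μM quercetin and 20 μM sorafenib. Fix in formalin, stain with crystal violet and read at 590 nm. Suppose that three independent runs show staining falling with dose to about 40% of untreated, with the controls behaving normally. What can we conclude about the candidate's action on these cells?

Let's start with what we measure. Crystal violet stains whatever stays attached, so 40% means less adherent biomass, whether through death, detachment or slower division. Could the compound's brown oxidation products distort the reading? We wash the medium away before reading, so they are very unlikely to explain a change this large.

Now let's draw the well without any cells. We have gallic acid, with three adjacent phenolic hydroxyls, in warm, oxygenated bicarbonate medium containing iron. Under those conditions it autoxidises readily, giving quinones and hydrogen peroxide. Purity and fresh stocks don't help, because the reaction starts after dosing. Our DMEM also lacks pyruvate, which would otherwise scavenge the peroxide.

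Would there be enough to matter? As a rough estimate, 100–200 μM gallic acid could yield tens of micromolar peroxide to over a hundred within hours, which reaches the range that arrests or kills cultured cells. Serum and Hep-G2 catalase will remove some, but the cells face continuing production. More compound gives more peroxide, so we would get a reproducible dose response by this route too.

Do our controls separate the explanations? Untreated wells have no peroxide source, sorafenib shows only that the assay detects inhibition, and quercetin can itself oxidise in medium. All three could behave normally either way.

So we can conclude that adding gallic acid to this medium reduces attached Hep-G2 biomass, but we cannot claim direct activity. Peroxide formed in the medium probably accounts for a substantial part of the loss. We should repeat the curve with added catalase, with heat-inactivated catalase and with 1 mM pyruvate, and measure peroxide over time in cell-free medium, using catalase-treated blanks to correct for phenolic interference. We would expect active catalase and pyruvate to restore much of the staining. Any effect that remains is worth pursuing as an action of gallic acid or its other oxidation products.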